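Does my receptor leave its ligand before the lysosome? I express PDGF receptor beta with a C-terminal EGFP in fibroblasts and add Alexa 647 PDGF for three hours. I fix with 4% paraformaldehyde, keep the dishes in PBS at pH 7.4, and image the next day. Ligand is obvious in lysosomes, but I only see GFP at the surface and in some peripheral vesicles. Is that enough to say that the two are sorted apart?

Permeabilize some fixed cells with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, and look again. Lysosomal GFP can stay invisible through fixation and neutral storage, then show up once the membranes are opened.

The likely reason is acid. At pH 4.5–5, only about 3–9% of EGFP fluoresces, whereas your ligand's dye is unaffected. A tag on the cytosolic tail is vulnerable too, because sorting into intraluminal vesicles carries it inside the organelle.

For a comparison you can interpret, do the following.

1. Pulse cells with fixable dextran for one hour and chase for six. Ordinary dextran would escape during permeabilization.
2. Run your PDGF uptake, alongside dishes without ligand and dishes without the construct.
3. Fix everything for 15 minutes in your 4% paraformaldehyde.
4. Treat one set with saponin as above and stain it for LAMP-1. Keep the other in plain PBS.
5. Image both in neutral buffer, holding acquisition and display settings constant.
6. Compare GFP above background in dextran-positive structures. Use dextran for both sets, since LAMP-1 also includes late endosomes, where GFP may survive better.

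If green signal emerges, the tag was there all along, and the ligand-free dishes tell you whether PDGF sent it there.

If nothing emerges, remember that saponin cannot revive digested GFP. Try a receptor antibody and lysosomal protease inhibitors before claiming separation, and write "not detected", specifying whether you permeabilized.

You can also blot for total receptor across 24 hours, using an antibody that does not compete with PDGF. A decline supports degradation, although delivery can occur with no net decline.

The evidence for unmasking is qualitative and narrow, and leftover acidity in fixed cells has not been demonstrated as its cause. Your paired dishes will show whether it matters in fibroblasts. For live imaging, switch to mCherry.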